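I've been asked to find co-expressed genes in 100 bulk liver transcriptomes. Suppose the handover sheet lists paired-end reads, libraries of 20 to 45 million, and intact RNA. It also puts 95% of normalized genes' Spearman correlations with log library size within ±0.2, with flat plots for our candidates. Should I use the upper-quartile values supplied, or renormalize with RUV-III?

One divisor serves every gene, which makes me pause. A reference can mislead when it shifts unexpectedly, as when a bat's supposedly warm preflight skin is cold and its torpor goes uncounted. In RNA-seq, genes that aren't proportional to library size retain trends after global scaling, creating or hiding correlations even beneath a clean PCA.

But that requires leftover dependence in individual genes. With 100 samples, chance alone puts about 95% within ±2/√100, or ±0.2, just as the sheet says. Our candidates are flat too, so gene-wise correction has nothing appreciable to remove. I'll take the supplied values, log them and calculate the correlations as usual.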